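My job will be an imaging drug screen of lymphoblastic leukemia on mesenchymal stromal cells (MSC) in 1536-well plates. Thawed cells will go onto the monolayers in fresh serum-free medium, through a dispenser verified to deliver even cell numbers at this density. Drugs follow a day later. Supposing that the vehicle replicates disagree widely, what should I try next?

Uneven dispensing is the obvious suspect, but that has been checked at our density. What remains unchecked is whether the living surface under the cells survives their arrival. When a supporting sheet tears and bunches up, equal numbers of cells can give very unequal image counts.

My sheet is the MSC, which can detach when primary leukemia cells come in fresh medium. The mechanism is unknown, and lymphoblastic samples do it too. I might dismiss a usable sample as noisy, or trust meaningless potencies. Holes, mixed clumps and low MSC counts in vehicle wells would support this explanation.

If I find them, I'll repeat with conditioned medium, which lowers the risk with no evident shift in drug responses. I'll rinse spare MSC at about 70% confluence and leave them in serum-free medium for three days. Their freshly centrifuged, undiluted medium will carry 5,000 leukemia cells in 2 µL onto 900 MSC still in their original 4 µL.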